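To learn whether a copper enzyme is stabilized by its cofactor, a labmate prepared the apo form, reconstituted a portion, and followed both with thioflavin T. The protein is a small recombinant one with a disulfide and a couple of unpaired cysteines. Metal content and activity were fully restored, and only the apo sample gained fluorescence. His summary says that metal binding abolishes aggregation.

His data show only that the reconstituted preparation gained no fluorescence over the period tested. Copper can irreversibly oxidize unpaired cysteines without either quality check noticing, so binding has not been separated from modification. In SOD1, such thiol loss can accompany exaggerated protection, although causation is unproven.

The main omission is protein as isolated from cells. He should measure its metal content, find conditions where it aggregates, and test the reconstituted sample there. He should also remove the added metal to see whether aggregation resumes.

Alongside this, all three preparations need a thiol count. He can react 0.5 mg/ml protein with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS for three hours at pH 7 and 37 °C, then compare SDS-PAGE shifts against the as-isolated lane. Weaker labeling calls for intact mass spectrometry (+32 or +48 Da) and another labeling after adding and removing reductant.

Attributing the effect to metal requires both preserved thiols and reversible inhibition. Without them, he should report as-isolated versus apo-protein, with measured occupancy.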